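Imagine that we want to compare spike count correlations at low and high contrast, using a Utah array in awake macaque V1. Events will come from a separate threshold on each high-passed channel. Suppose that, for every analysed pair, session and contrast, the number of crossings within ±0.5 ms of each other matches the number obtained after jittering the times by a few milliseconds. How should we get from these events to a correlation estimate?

Begin with how near-simultaneous events arise. If channel B fires at rate r, a crossing on channel A has a probability of about r × 0.001 s of finding a partner within ±0.5 ms by chance. At 30 spikes/s, that is about 3%. Jittering by a few milliseconds preserves slow rate fluctuations while scattering precisely locked events, so the locked excess is approximately the observed count minus the jittered count.

On Utah arrays in macaque V1, unwhitened crossings can show a large excess, accompanied by broadly higher count correlations. Common background voltage is a likely source, though crosstalk could also produce it. The remedy in that case is to whiten the continuous voltages across channels before detection.

Either source, however, would lift the observed count above the jittered one. Here the two agree for every pair, session and contrast, leaving no excess to remove.

Ordinary detection is therefore appropriate. Count the existing crossings in a fixed window, calculate Cov(A, B)/√[Var(A)Var(B)] for each pair's counts across repeats of the same stimulus, and compare the contrasts as planned.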